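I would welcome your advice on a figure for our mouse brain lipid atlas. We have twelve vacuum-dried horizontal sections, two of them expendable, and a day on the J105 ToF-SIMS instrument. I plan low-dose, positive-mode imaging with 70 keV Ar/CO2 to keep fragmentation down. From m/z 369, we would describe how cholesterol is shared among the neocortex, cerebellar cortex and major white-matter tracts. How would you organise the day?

A quick run with that beam would give you an atlas in which the cerebellar cortex seems to have almost no cholesterol, although cholesterol is there. Despite its softer impacts, Ar/CO2 gives weaker m/z 369 than 40 keV C60 in both grey and white matter. I wouldn't rely on C60 either, since laboratories get differing results and it can nearly miss grey matter.

Ask for water clusters. They bring out both kinds of tissue, and their white-to-grey signal ratio is nearer the concentration ratio, which is what your figure should convey. Have the operator set up CO2-doped clusters of about 20,000 molecules at 70 keV, with a dose of about 1e12 ions/cm².

Spend the first part of the morning on an expendable section. Image fresh, adjacent cortical areas with water and Ar/CO2, holding the dose equal and staying in positive mode. If water comes out ahead by far more than the ordinary differences between areas, you have confirmed that Ar/CO2 under-reports your grey matter. Then give the rest of the day to imaging the ten atlas sections with water.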